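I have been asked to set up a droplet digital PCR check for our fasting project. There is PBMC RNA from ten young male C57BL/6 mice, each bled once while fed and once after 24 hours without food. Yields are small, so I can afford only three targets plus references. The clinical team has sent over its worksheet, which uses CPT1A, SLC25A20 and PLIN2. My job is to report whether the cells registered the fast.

That worksheet was written for human PBMCs, and mine come from mice. Its PPARα targets would mislead me: after a day of fasting, mouse PBMCs show no clear gain in Cpt1a or Slc25a20, and Plin2 goes down. Counting droplets cannot fix a difference in biology.

I will spend my three assays on Srebf1, Insig1 and Scd1, which should decline as falling insulin quiets the SREBP-1 pathway. Findings vary between labs, so I will test a few pairs before committing the remaining RNA. That will also tell me whether fed samples give enough positive droplets to reveal a drop.

For each sample, I will divide target concentration by the geometric mean of the reference concentrations. Then I will divide each animal's fasted value by its fed value, looking for ratios below one across the group.

I also need the feeding records, because a partly fasted baseline could hide the decrease. Reduced glucose and insulin, β-hydroxybutyrate around 1 mM and about 13% weight loss would verify the fast itself.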